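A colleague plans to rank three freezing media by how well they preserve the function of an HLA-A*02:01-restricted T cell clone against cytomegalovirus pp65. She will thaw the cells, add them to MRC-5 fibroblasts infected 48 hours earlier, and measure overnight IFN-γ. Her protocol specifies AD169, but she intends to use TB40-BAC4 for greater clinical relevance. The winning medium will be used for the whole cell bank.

The ranking needs a signal that this design may not supply. Such clones can recognize AD169 yet release only background IFN-γ when first added 48 hours after TB40-BAC4 infection, so every medium could look useless. Results differ between labs, and engineered T cells present from infection onward do respond to TB40.

She should first pilot unfrozen cells on her TB40-BAC4 stock, adding them at infection or at 48 hours with the dose held equal. Uninfected, peptide-loaded and AD169-infected targets belong alongside. She should then compare media only under conditions that give a clear response.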